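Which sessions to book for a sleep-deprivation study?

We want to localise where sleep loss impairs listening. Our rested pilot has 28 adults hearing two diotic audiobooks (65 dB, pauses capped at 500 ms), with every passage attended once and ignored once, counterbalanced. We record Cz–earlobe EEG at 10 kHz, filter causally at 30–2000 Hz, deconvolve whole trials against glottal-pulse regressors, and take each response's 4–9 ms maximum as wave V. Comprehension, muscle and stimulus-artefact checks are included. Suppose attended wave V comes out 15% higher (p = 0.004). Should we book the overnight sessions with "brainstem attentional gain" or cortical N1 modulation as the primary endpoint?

Your choice turns on whether a larger value at 4–9 ms has to mean a larger brainstem response. Acoustic differences are an unlikely explanation, since presentation is diotic and every passage serves in both roles. Stimulus artefact should be equal across those roles too, and you have checked it. Postauricular muscle activity can follow attention and reach an earlobe electrode, but it normally peaks later and your muscle checks address it.

Causal filtering looks reassuring because it cannot move a later cortical response backwards in time. However, lag in a deconvolution is measured from the regressor, and glottal pulses come in syllable-length runs, often preceded by consonants and word onsets that the model omits. Cortex is already responding to those events when a pulse arrives. Deconvolution corrects for the pulses' correlation with one another, but not for their correlation with missing predictors. Capping pauses at 500 ms leaves plenty of such onsets, and analysing whole trials includes them all.

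Attention-sensitive cortical activity can therefore appear as a broad pedestal spanning zero lag and the wave V window. The 30 Hz high-pass reduces it, but slow cortical signals are much larger than wave V, and some cortical activity lies within your passband. Because you score a simple maximum, a small pedestal could supply the entire 15% with the brainstem peak unchanged. Counterbalancing would preserve that effect, and p = 0.004 cannot identify its source.

I would book the sessions with cortical N1 modulation as primary, saving the EEG without the 30 Hz high-pass, and keep wave V secondary. Before using the word brainstem, reanalyse the pilot by plotting attended minus ignored from negative lags onwards and measuring wave V against its adjacent troughs. True gain should give a sharp difference shaped like wave V, whereas leakage should be broad and start too early. I cannot be certain that leakage explains your result, but the risk is too substantial to stake the overnight study on.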